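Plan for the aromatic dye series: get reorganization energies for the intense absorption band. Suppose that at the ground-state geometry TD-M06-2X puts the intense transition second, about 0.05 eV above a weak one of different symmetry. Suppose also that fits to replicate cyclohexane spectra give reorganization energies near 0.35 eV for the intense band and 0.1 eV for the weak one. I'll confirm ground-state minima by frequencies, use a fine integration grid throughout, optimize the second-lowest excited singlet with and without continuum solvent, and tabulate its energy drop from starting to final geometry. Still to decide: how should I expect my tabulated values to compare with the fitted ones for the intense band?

A wrong value could survive the frequency checks, fine grid and solvent comparison because none establishes which state is being optimized. Requesting the second singlet selects an energy rank, and states of different symmetry can cross.

Taking the intense state's vertical energy as zero, its minimum lies near −0.35 eV. The weak state starts at −0.05 eV and can fall only to about −0.15 eV. At the intense state's minimum, it is therefore at least 0.20 eV below the weak state. If the calculated surfaces resemble the fitted ones, a swap is unavoidable. An optimization following the second root will then switch to the weak state or stall near the crossing. Because that root is the higher of the pair, it cannot fall below about −0.15 eV. Continuum cyclohexane might reverse the initial order, but the second root would then be the weak state from the outset.

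The tabulated values should therefore be much too small, roughly 0.1 eV and at most about 0.15 eV, against the fitted 0.35 eV. They will not represent the intense state's reorganization. Instead, follow that state by symmetry or transition-density overlap, allowing it to become the lowest singlet, and confirm its oscillator strength and orbital character at the final geometry before taking the energy drop.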